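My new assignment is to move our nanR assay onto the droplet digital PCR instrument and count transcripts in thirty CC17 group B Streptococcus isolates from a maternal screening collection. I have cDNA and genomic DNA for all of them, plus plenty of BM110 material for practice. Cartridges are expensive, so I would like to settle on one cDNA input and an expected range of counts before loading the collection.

Ordinarily I would tune the input on BM110 and apply it throughout, but that would tune it to an unusually low expresser. BM110 transforms well because it is missing SagCOH1II, the restriction-modification system present in roughly 91% of this otherwise uniform lineage. That system's methylation turns nanR up, leaving BM110 at deletion-mutant levels. About 27 of my thirty should give higher counts, and a generous input could leave too few negative droplets.

I will therefore type the collection by PCR first. I will confirm that positive strains resist digestion by an enzyme their methylation blocks, and check for the recognition site upstream of nanR.

Knowing the direction does not give me a dilution. I will titrate cDNA from one carrier and BM110, measure the fold difference, and choose an input that quantifies both. Both go into every run.

Then I will normalize to reference transcripts and set separate ranges by carriage, counting each isolate once. Support from natural noncarriers is slim, so if mine do not track BM110, I will look for another cause.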